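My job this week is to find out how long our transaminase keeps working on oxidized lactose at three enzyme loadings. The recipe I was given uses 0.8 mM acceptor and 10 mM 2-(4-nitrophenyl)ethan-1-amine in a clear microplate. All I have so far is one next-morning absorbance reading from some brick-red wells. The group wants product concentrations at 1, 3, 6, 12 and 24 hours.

That brick-red product is insoluble, so mixing it up before reading would give me only semi-quantitative numbers. I need it deposited as a transparent layer on clear adhesive PCR film.

I will seal tightly, read a baseline, and shake the plate inverted so the liquid touches the adhesive. For every measurement I will flip it upright, read at 440 nm through the attached film, and flip it back. One seal stays on throughout, since a fresh one would lose everything collected. Fully reacted 0.1–1.0 mM pyruvate standards, treated alike, will give me concentrations.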